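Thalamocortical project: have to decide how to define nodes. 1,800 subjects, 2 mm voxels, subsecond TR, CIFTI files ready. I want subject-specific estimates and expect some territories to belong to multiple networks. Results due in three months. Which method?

I'd use stochastic PROFUMO on the full CIFTI data. It estimates subject and group maps together and allows modes to overlap, so one thalamic territory can belong to several networks. Hard parcellations forbid that, and spatial ICA discourages it. Your sample size and TR suit it well.

The main risk is weak thalamic signal, since cortex dominates the fit and can leave subject maps in the thalamus empty or close to the group average. Spend the first two weeks on a pilot of 100 to 200 people, using a current release, denoised data (ICA-FIX or similar) and no more than about 4 mm smoothing within structures. Try 50 and 100 modes with batches of about 50 subjects, and record memory and run time. Check that motor, visual and prefrontal modes have sensible thalamic territories. Then fit separate halves of the data and ask whether people's thalamic maps resemble their own more than other people's.

If that works, run everyone in one model, since separate fits give modes that don't correspond. Allow a month, including one rerun. Use the unthresholded thalamic weights as your main measure. A mode spanning thalamus and cortex has just one time course, so their coupling appears in its spatial map, and the network matrix won't give you that edge.

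If you also want edges between modes, favour 100 to 150 modes, since coarse fits can merge distinct signals and create spurious edges. Check that the extra modes aren't empty. Matching smoothness across cortex and subcortex and skipping subject-level SVD reduction may help them survive.

If the cortical modes look good but the thalamus doesn't, regress each thalamic voxel on all the subject's cortical network time courses together. This still gives individual, overlapping memberships. If PROFUMO itself isn't working by week four, do the same with time courses from cortical group ICA and dual regression, which takes days. For named nuclei or explicit thalamus-to-cortex edges, FreeSurfer's thalamic segmentation with Schaefer parcels is better, though you should merge the smallest nuclei and will lose the overlap.

Smoothing and partial volume can both mimic shared territory, so confirm key overlaps in unsmoothed data, particularly beside the ventricles.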